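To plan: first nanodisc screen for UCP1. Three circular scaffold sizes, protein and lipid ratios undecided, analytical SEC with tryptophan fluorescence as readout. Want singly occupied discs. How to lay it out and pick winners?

I'll cross the three scaffolds (roughly 9, 11 and 13 nm) with UCP1:scaffold ratios of 1:4, 1:10 and 1:20, since excess discs favour single occupancy. Lipid will be POPC with 10% cardiolipin, starting near 40, 70 and 110 per scaffold respectively, counting cardiolipin twice. I'll then vary lipid by 25% either way around the best conditions.

Each reaction gets 100 µL with 20 µM scaffold, 20 mM cholate and overnight Bio-Beads at 4 °C. I'll spin and run them alongside empty controls on Superdex 200 Increase 5/150 (280 nm excitation, 330 nm emission).

Winners need a symmetric peak, little void and good UCP1 recovery by gel, because the scaffold fluoresces too. SEC can't establish occupancy: in the smaller belts, a second UCP1 may displace enough lipid that doubles elute after singles. Keeping any peaks or shoulders separate, I'll affinity purify the best two preparations and check each peak for one UCP1 per two scaffolds by calibrated densitometry, then confirm folding by GDP thermal shift.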